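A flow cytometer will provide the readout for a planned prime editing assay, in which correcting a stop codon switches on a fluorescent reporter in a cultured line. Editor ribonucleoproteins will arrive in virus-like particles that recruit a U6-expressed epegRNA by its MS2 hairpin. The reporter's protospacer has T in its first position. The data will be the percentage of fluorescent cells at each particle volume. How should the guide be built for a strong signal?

Keep the spacer at its native 20 nucleotides, and make sure no software, overhang or vector prepends the customary G. A cell lights up only after editing, so below saturation, lost editing means lost signal. At some targets, a mismatched extra G leaves only about a third to a fifth as much editing by these particles. Very few sites underlie that range, so your reporter needs its own comparison.

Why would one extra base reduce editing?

The cause has not been settled. The G might loosen binding to Cas9, slow target opening and nicking, or alter the amount of usable guide in producer cells. The design is the same under each explanation.

Prepare particles identically and in parallel with the native spacer, the extended spacer and a 20-nucleotide spacer whose T becomes G. Sparse evidence suggests that the last roughly equals the native one. Titrate matched volumes in replicate, and confirm the fluorescence ranking by sequencing DNA collected at 72 hours for correct, indel-free edits. Use the stronger 20-nucleotide guide at unsaturated doses, unless the extension wins beyond replicate scatter.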